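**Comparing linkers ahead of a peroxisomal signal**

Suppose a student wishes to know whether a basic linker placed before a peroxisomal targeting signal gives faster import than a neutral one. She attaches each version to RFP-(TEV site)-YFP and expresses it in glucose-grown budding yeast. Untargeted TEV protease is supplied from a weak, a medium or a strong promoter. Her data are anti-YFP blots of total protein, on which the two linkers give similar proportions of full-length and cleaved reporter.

A cleaved band can collect molecules with two histories. Some were cut while waiting in the cytosol. Others were cut within peroxisomes, probably by protease imported while bound to them, although this mechanism remains an inference. Because extraction pools the two, even a tenfold difference in import before cleavage may go unseen.

The cell keeps these histories apart: the first leaves diffuse RFP, and the second leaves punctate RFP. The student should therefore use confocal microscopy, holding reporter expression steady across a hundredfold protease range and a protease-free control. YFP must be punctate throughout, as must RFP in the control. At one shared level with both red pools measurable, she locates peroxisomes by YFP and finds B, their mean RFP brightness divided by that of the cytosol, each corrected for background. The fraction imported first is approximately

f = Bv/(Bv + 1 − v),

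where v, the fractional peroxisome volume, is about 0.0085. Thus a B of 20 corresponds to roughly 15%. The linker with higher f is preferred, subject to confirmation on the intended cargo.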